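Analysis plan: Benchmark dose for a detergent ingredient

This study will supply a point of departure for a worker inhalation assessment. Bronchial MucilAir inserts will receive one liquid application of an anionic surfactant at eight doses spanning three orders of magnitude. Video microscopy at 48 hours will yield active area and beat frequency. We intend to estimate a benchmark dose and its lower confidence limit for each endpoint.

Surfactant-exposed MucilAir can return high ciliary readings even when little of the tissue is alive. Modeling those values uncritically could place the benchmark dose too high.

Each imaged insert will therefore also provide resazurin viability relative to vehicle, lactate dehydrogenase release and histology. Before modeling, we will chart both endpoints against viability and inspect footage wherever low viability accompanies an acceptable area. Readings produced by debris, drift or detached cells will be removed, while true beating will be reported as remnant activity in injured tissue. No dose that substantially reduces survival will be adopted as harmless on the strength of its videos.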